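Dear student,

A challenge that continues often does less than one newly applied. Film clips played before successive blocks of choices can keep shifting people's reported mood, while their influence on the choices dwindles for reasons unknown. The treatment appears to be working throughout. Similarly, a drug that neutralises acidic cell compartments can leave virus yield normal when present all along, yet slash it when first added during rapid replication. Possibly the cells compensate when given time. In both cases, exposure history changes the answer.

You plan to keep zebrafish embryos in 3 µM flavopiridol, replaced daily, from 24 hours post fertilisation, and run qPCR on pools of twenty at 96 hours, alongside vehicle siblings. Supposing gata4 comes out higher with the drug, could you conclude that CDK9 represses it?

You too would be reading only the end of a long challenge, when its effect may have worn off. Your daily doses are the repeated clips, and gata4 is the choice, so you could mistake compensation for released repression.

Fresh flavopiridol doesn't ensure lasting inhibition. Phosphorylation of CDK9's target, polymerase II Ser2, can recover by 96 hours, perhaps because Cdk9 protein rises, and gata4 can be low at 48 hours but high at 96. In human cancer cells given other CDK inhibitors, a transcript can even rebound without that recovery. Please measure both gata4 and phospho-Ser2 in the first few hours and at harvest, and take the direction from the earliest sample showing clear inhibition.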